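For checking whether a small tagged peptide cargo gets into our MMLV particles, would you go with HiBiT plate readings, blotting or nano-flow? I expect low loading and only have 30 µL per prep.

I'd use the HiBiT lytic plate assay, combined with protease protection and matched untagged particles. It is the most sensitive of the three and needs only a few microlitres. Small peptides can pass through blotting membranes, and a few copies per particle will probably fall below nano-flow detection.

Untagged MMLV/VSV-G particles can themselves read above buffer, which at low loading could be your whole signal. Process about three independent untagged preps identically and subtract their reading at equal p30. Call the peptide detected only if the remainder exceeds three of their standard deviations.

Dilute 5 µL of prep to 100 µL in PBS and split it three ways: untreated, proteinase K, and proteinase K with 0.5% Triton X-100. Start with 50 µg/mL protease for 30 minutes at 37°C, then stop with 2 mM fresh PMSF. Equalise the detergent and read 10 µL duplicates in a white plate, topped up to 25 µL and mixed with 25 µL lytic reagent. Signal above the untagged digests that survives protease alone but disappears with detergent indicates membrane-enclosed peptide.

Include a matched prep made without Gag, since vesicles also protect cargo. Spike HiBiT control protein into a stopped digest too, because residual protease destroys LgBiT and can mimic poor loading. Use low-binding tubes, and save another 5 µL for a p30 ELISA or blot to normalise for particle yield.

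Blotting becomes worthwhile to confirm a weak positive, or if the peptide is fused to Gag and you need to confirm cleavage. In either case, use a Tricine gel, 0.2 µm PVDF and LgBiT detection, with an untagged lane. Save nano-flow for when loading is high and you want the fraction of particles carrying cargo.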